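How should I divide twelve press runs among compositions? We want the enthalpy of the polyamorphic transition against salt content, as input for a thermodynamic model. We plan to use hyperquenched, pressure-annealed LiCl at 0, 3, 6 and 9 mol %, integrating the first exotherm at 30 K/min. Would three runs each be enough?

Your curve assumes that one process produces the peak at every composition. Yet a squeezed glass also gives off heat when it simply settles back, and replication cannot reveal which heat you have measured. At 6 and 9 mol %, the glass probably gains mobility and relaxes near water's transition temperature, so your model could extend polyamorphism too far into the salty range.

Laboratories disagree on the cutoff, so spend five runs locating yours: one per composition and one concentrated reference. Scan just beyond the exotherm, hold at 128 K for 30 minutes, cool and scan again. Polyamorphic samples should show two different glass transitions, the dense state's near 120 K. Relaxing ones should repeat the reference's single large step near 140 K. Never exclude a sample on its rescan alone, since polyamorphic glasses can show that step there too. Confirm with diffraction at 2 K intervals, looking for a jump with coexisting halos, then give the remaining seven runs to compositions that pass both tests.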